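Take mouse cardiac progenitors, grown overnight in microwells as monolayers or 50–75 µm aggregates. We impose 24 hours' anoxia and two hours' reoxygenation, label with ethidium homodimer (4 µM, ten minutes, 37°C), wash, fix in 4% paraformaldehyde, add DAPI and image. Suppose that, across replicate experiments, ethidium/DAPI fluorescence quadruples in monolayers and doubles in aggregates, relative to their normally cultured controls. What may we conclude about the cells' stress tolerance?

Let's write down what we measure: ethidium marks cells with broken membranes, and DAPI scales that to the DNA present. Dividing by each format's own control cancels steady optical differences, so we need to look at what might not cancel.

Could ethidium miss dead cells inside aggregates? Their centres are only 25–38 µm deep, or two to three cells. With a rough hindered diffusion coefficient of 10–50 µm²/s, dye crosses that in a couple of minutes or less. DNA binding slows it, but we'd need to miss half the dead cells after stress, beyond any fraction missed in controls. That is unlikely with ten minutes' labelling.

What about washing? Dead cells detach from monolayers more easily than they escape aggregates, especially after injury. That would understate monolayer death and shrink the apparent advantage of aggregation.

Then we have different denominators. A rise from 5% to 20% and one from 15% to 30% add the same amount of death. Aggregates would therefore need about three times the monolayer baseline to erase the difference. They may trap some dead cells, but overnight clusters this small shouldn't have starved cores, and our existing control images would reveal such a gap.

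We can reasonably conclude that aggregated cells tolerate this anoxia and reoxygenation better, as judged by membrane integrity at two hours. We'd report a twofold versus fourfold rise alongside the raw control ratios, since those fold changes don't mean that exactly half as many cells died.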